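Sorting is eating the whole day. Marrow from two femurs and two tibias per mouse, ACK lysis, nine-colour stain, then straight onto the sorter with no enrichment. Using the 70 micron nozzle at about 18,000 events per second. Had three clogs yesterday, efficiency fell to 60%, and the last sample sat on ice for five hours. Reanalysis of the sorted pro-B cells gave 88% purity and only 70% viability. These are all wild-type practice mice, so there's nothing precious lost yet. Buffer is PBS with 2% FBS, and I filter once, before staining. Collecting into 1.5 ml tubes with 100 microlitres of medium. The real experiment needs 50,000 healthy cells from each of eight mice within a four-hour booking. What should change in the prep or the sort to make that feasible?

The biggest gain will come from enriching before you sort, so you stop spending the booking on granulocytes. Deplete with biotinylated antibodies against Gr-1, CD11b, Ter119 and CD3 plus streptavidin beads, adding IgM if your gating excludes those cells anyway. Ter119 depletion also lets you drop the ACK step. CD19 positive selection is a good alternative if bound beads are acceptable, but check that it doesn't interfere with your CD19 stain.

The clogs are probably aggregates and DNA from dying cells. Filter through 35 to 40 micron mesh immediately before loading each tube, and use calcium- and magnesium-free PBS with 2% FBS, 1 to 2 mM EDTA and 25 mM HEPES. If samples remain stringy, treat with DNase I in magnesium-containing buffer before adding EDTA. Include a viability dye and gate out doublets.

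Move to the 100 micron nozzle at about 20 psi, which is gentler and clogs less. Start at 5 to 10 million cells per ml and about 5,000 events per second in purity mode, aiming for efficiency above 80%. If pro-B cells are 3% of enriched events, you will collect 75,000 in roughly ten minutes, leaving a margin for washing losses. Even at 20 minutes per mouse, you have 80 minutes spare for setup and trouble.

Collect into chilled, serum-coated tubes containing 500 microlitres of HEPES-buffered medium with 20 to 50% FBS, and check that the stream hits the liquid. Have a colleague prepare the second four mice while you sort the first four, so stained cells wait under two hours, and balance experimental groups across both batches.

Rehearse with two mice, measuring viability before and after sorting and aiming for over 90% viability and 95% purity among live cells. Poor viability beforehand points to the prep, while a drop afterwards points to the sort or collection. If purity stays low, recheck the drop delay. If yield is short, add the hips and humeri.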